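A light-choice arena is meant to reveal whether fruit flies seek or avoid the activation of particular neurons. Yet flies with an empty genetic driver, built to target no neurons, can themselves favour the lit areas. Nobody knows why. Scoring against zero preference therefore makes neutral neurons seem attractive.

The general point is that a targeting system may move the readout even when aimed at nothing. Consider that when sending our facility a request like this one.

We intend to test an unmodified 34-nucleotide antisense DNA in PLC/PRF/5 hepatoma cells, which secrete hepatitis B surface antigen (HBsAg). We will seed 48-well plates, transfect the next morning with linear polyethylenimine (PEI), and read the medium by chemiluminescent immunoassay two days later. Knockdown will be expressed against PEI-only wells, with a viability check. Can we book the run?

This design assumes that a complex aimed at nothing would score zero. That complex is your empty driver, and free polymer cannot stand in for it. If it lowers antigen, you will overrate your sequence. The flies imply no shared mechanism, but there is closer evidence.

Branched PEI carrying unmodified DNA of this length can decrease secreted HBsAg by 50–60% without targeting, while sparing viability and e antigen. Polymer alone, oligonucleotide alone and plasmid complexes all lack the effect. Linear PEI is untested, so we would check it first.

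Please add untreated wells and a non-targeting 34-mer complex, matching backbone, strandedness, dose and polymer-to-DNA mass ratio. An inert complex should read close to untreated. Use it as your baseline either way, and if it suppresses antigen, repeat both oligonucleotides with another carrier after confirming uptake.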